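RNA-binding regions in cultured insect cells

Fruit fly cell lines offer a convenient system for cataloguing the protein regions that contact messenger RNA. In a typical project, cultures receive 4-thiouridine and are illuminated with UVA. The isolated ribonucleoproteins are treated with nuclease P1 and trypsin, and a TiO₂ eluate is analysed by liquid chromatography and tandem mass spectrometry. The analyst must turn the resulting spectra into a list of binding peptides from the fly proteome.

These spectra originate when excited 4-thiouridine bonds to a nearby amino acid, losing H₂S, and digestion trims both partners. Since P1 yields 5′-monophosphates, one would predict a peptide heavier by 306.0253 Da. Yet the leading species reaching the detector can contain a further HPO₃, possibly through dinucleotide breakdown. A search built strictly on enzyme specificity leaves it unassigned.

Always specify this diphosphate, C9H12N2O11P2 (+385.9916 Da), together with the monophosphate, C9H11N2O8P. Let both attach to any amino acid and break during fragmentation, and tolerate at least two missed tryptic cuts. Explore longer adducts in a preliminary run, then discard unproductive ones to limit false matches. That run also reveals whether the diphosphate predominates in flies, which cannot be assumed from evidence confined to yeast.

Resistance to protein phosphatase is the reason for assigning the second phosphate to the nucleotide. To test it, process a matched sample with lambda phosphatase. Conventional phosphopeptides, searched separately, should largely disappear while the diphosphate keeps its rank. Individual assignments still require fragment ions excluding peptide phosphorylation, because precursor mass cannot reveal where a phosphate sits.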